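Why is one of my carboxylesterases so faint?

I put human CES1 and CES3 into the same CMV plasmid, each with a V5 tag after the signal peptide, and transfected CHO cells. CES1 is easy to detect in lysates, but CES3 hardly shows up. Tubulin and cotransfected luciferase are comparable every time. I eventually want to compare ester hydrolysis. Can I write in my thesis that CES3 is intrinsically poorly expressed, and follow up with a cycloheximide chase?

Try both in a second vector first. A backbone can limit one coding sequence far more than a related one, so keeping it constant does not remove its effect. It can account for nearly the whole gap, and tubulin, luciferase and repeats cannot expose it. The evidence for this is narrow, with neither frequency nor mechanism settled, but you can check your own case.

1. Compare candidate vectors between the promoter and start codon, and choose one with a different 5′ untranslated region. This choice matters most, because that region may interact with the coding sequence to alter translation or mRNA stability. Differently named plasmids can be identical there. Move both inserts without changing their tags or Kozak sequences.

2. Transfect all four combinations side by side, using at least two preparations of each plasmid. Blot serial lysate dilutions to confirm that both bright and faint bands are measurable.

3. Normalize V5 to loading and calculate R = CES3/CES1 within each vector. Compare R between vectors over independent experiments, or test the protein-by-vector interaction on log signals.

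4. If R changes, report that relative expression depends on the vector. If it approaches one, drop the claim of intrinsically poor expression. If CES3 stays low, an intrinsic cause is more plausible, and your chase and an mRNA measurement make sense.

5. Compare hydrolysis at matched, measured protein levels, even if each enzyme needs its own vector. Subtract the activity of control cells, and confirm specificity with a catalytically dead mutant that expresses normally. The enzymes may still differ greatly in activity.

If you cannot reclone before submitting, name the plasmid and write: "CES3 accumulated less than CES1 from this vector in CHO cells. The difference may be construct dependent and does not establish an intrinsic property." None of this measures their endogenous abundance.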